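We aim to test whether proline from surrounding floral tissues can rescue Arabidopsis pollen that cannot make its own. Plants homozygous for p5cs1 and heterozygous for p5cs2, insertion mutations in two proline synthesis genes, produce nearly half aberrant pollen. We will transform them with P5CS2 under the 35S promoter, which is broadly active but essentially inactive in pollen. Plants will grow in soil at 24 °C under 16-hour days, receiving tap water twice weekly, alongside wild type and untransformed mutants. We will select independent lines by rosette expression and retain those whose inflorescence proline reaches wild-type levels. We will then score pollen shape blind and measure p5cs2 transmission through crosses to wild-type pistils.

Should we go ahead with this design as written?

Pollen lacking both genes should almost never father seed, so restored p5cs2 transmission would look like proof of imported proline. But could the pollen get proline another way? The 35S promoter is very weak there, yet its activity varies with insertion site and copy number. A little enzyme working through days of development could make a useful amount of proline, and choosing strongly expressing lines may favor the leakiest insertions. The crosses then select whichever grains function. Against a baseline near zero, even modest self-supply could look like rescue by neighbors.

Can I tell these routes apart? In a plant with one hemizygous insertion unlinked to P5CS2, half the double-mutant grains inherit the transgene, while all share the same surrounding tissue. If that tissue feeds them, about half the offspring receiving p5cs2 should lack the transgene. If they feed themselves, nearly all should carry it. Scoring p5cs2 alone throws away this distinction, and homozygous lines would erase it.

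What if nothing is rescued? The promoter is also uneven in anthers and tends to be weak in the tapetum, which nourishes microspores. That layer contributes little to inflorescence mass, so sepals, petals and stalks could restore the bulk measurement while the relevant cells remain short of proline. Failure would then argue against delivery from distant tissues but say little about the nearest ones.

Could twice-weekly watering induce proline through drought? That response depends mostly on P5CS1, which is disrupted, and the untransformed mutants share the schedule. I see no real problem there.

All of this assumes that I will have lines to cross. They are chosen as rosettes, so what if expression fades before the flowers need it? The proline screen would reject them, and if the fading were general, it would reject every one.

The design cannot tell me whether that happens or how to reverse it. It has been found experimentally that 35S-driven P5CS can go quiet around flowering, apparently through silencing, and that mild salt can restore floral proline without evidently worsening the pollen. That remedy rests on narrow evidence, and its mechanism is unknown. Since salt also affects native proline metabolism, the controls must receive it too.

I would revise the plan by watering with 100 mM NaCl twice weekly from the onset of flowering, growing every genotype with and without salt. Measure anther proline before discarding lines or trusting a negative result. Use hemizygous fathers with one unlinked insertion and genotype their offspring for it, to expose self-supply. I am moderately confident that this will leave informative plants.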